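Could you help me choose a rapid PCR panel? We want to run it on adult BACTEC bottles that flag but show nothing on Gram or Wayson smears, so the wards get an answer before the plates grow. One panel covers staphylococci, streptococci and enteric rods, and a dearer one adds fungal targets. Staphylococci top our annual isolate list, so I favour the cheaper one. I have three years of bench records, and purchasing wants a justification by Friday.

Budget provisionally for the panel with fungal targets, and confirm that it includes Candida albicans. Your annual list mostly describes organisms that were visible on a smear. Staphylococci seldom escape two stains, whereas yeasts do so often enough that they may make up about half of what grows from the bottles you would test.

Base the justification on your bench records.

1. Remove quality control bottles, then match each isolate to its first Gram reading and its Wayson result.
2. For each organism group, count those seen on Gram (G), on Wayson only (W), and on neither (M). Give C. albicans its own row.
3. Calculate W/(W+M) to show what Wayson recovers and M/(G+W+M) to show what escapes both stains.
4. Score each panel by summing M over its targets and dividing by total M. This is its best possible coverage, and it should drive the purchase.

Include bottles that grow nothing in the costing, since they will probably be the majority. The expectation of half yeasts rests on limited evidence, so let your own counts overrule it.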